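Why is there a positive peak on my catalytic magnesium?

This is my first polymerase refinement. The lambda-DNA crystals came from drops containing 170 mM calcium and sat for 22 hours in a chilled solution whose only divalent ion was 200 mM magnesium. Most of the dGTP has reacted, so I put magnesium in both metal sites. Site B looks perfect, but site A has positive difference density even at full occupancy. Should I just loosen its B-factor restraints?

Best answer: That could hide leftover calcium, which has 18 electrons to magnesium's 10. Site A can stay mostly calcium even when B is entirely magnesium and much product has built up.

Give A two alternatives, 70% calcium and 30% magnesium, and refine with ligand-like B-factors and combined occupancy no greater than one. Those percentages are only a thinly supported first guess, so restart from others. As a cross-check, refine calcium alone to occupancy p. If the site is full, (18p − 10)/8 approximates its calcium fraction.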